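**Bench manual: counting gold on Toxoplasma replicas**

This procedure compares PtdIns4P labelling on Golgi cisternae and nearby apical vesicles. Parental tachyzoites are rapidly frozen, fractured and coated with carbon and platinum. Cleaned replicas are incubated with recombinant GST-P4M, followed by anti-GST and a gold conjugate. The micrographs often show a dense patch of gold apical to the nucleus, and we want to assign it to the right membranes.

P4M can generate apical clusters of vesicles carrying dense granule cargo when it is strongly expressed inside living parasites. Here it touches only a finished replica, whose membranes cannot rearrange. Use the standard counting procedure, and keep the high-affinity probe.

1. Photograph fields by systematic random sampling, because choosing heavily labelled areas inflates density.
2. Identify cisternae and vesicles by morphology, so that the gold does not define its own compartment. Leave ambiguous profiles unassigned.
3. Record each fracture face separately, since the two membrane leaflets can differ in lipid content.
4. Divide gold counts by membrane area for each compartment. Raw counts favour larger structures.
5. Subtract the density on matching membranes incubated with non-binding GST-P4M K568A, which estimates nonspecific sticking.
6. Summarise by independent freezing session, because profiles from one replica share their preparation.

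Report reproducible labelling above background as PtdIns4P on membranes that were present at freezing. Treat densities as relative, since not every lipid molecule receives a particle.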